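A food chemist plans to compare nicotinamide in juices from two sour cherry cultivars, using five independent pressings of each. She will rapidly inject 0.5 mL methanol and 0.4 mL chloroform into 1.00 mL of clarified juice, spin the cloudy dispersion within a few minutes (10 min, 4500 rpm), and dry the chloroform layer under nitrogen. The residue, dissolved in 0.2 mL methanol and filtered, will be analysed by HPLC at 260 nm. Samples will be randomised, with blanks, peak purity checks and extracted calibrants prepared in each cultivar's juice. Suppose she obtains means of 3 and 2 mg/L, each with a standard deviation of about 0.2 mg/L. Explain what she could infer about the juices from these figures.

She could infer that the first cultivar's juice contains about 1 mg/L more nicotinamide than the second's, or roughly 50% more, and that this difference is well beyond the variation between pressings.

With five independent pressings and a standard deviation of 0.2 mg/L, each mean has a standard error of about 0.09 mg/L, and the difference has a standard error of about 0.13 mg/L. This gives a t value near 8 on eight degrees of freedom, and a 95% confidence interval of roughly 0.7 to 1.3 mg/L.

Could the wait before spinning affect how much vitamin enters the chloroform? It would matter if transfer were slow and the waits differed systematically between cultivars. However, rapid injection produces tiny droplets with a very large total surface area, so partitioning approaches equilibrium within seconds. A minute more or less should make little difference, and randomisation would turn any remaining timing effect into scatter already included in her standard deviations.

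Nicotinamide is polar, so only a fraction is extracted, but the calibrants undergo the same partitioning in each cultivar's own juice, which accounts for recovery and matrix differences. The blanks and peak purity checks support assigning the signal to nicotinamide. For the fruit sampled, she can report about 3 and 2 mg/L as a real difference between the juices.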